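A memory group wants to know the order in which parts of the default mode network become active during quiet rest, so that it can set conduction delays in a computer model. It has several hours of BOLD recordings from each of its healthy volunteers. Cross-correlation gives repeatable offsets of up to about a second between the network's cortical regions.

Start with how the signal forms. Region i passes its inputs through a local hemodynamic response, which for slow fluctuations acts roughly as a delay dᵢ. With a systemic input g arriving at aᵢ and network activity s occurring at nᵢ,

yᵢ(t) ≈ Aᵢg(t − aᵢ − dᵢ) + Bᵢs(t − nᵢ − dᵢ).

Up to constants, global lag is Gᵢ ≈ aᵢ + dᵢ, and network lag is Nᵢ ≈ nᵢ + dᵢ. Arrival varies by about half a second, but d varies by seconds and most likely dominates. Perfectly synchronous inputs would still yield lags. Removing g, even with voxelwise shifts, leaves dᵢ in the second term.

Therefore, filter to 0.01–0.1 Hz and estimate G by cross-correlation with the gray matter mean. Estimate N against the network's own time course, obtained by spatial then temporal independent component analysis. Center both and subtract:

Nᵢ − Gᵢ ≈ nᵢ − aᵢ.

Arrival differences remain, and g may be partly neural, so small residuals cannot establish conduction delays. Evidence across labs is mixed, so check that N and G correlate across your volunteers before applying this correction.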